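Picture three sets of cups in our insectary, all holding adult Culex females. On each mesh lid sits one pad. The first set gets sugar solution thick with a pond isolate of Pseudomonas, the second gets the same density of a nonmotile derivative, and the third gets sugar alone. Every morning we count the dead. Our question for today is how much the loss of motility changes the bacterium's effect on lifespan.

When dense bacteria are the only drink, survival reflects both infection and water restriction. Restriction can take many more days from a weak strain's hosts, pulling the curves together. Your sugar controls escape it, so they cannot correct it. Give every treatment a second pad of sterile water, away from the sugar and always available, and keep matched cups without one. For each strain, take median survival with water minus median survival without, and report both conditions. Evidence across species is thin, and that subtraction is how you check yours.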